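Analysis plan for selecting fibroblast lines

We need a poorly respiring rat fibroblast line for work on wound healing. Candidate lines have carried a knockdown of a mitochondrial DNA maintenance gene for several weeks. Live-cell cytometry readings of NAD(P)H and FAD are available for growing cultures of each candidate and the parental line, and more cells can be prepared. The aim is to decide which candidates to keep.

No line will be discarded for a high FAD/(NAD(P)H+FAD). Although short-term inhibition depresses this ratio, sustained defects can elevate it, as when activated mutant mouse B cells retain near-resting NAD(P)H. Results across laboratories are inconsistent, and fibroblasts could move either way, so we will check the direction here.

Each line will be measured both quiescent and serum-stimulated, at constant temperature, after 45–60 minutes in media containing or lacking glucose. We will tabulate both channel medians and the ratio for every condition.

The primary outcome will be the change in NAD(P)H from baseline to plateau after oligomycin, titrated around 10 µM. Candidates that barely respond while parental cells clearly rise will be shortlisted, whatever their starting ratio. Reversal of the parental rise by about 5 µM FCCP will support a mitochondrial origin.

Separate starved aliquots will receive 10 mM glucose, with increasing NAD(P)H taken as evidence that they can still use it. Final selection will depend on directly measured oxygen consumption.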